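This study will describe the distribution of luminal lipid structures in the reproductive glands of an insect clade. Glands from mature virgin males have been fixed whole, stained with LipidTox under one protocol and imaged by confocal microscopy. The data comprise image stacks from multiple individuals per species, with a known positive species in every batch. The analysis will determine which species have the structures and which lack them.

Initial coding. Species with clearly stained luminal structures will be coded present. All others will be provisionally unknown, regardless of sample size. Gland walls may differ between species in whether they admit dye, and neither replicates nor batch controls would reveal this.

Deciding test. For each unknown species, we will puncture additional glands, restain and image near the opening after confirming that contents remain. A punctured positive species will control for damage. We will also obtain differential interference contrast (DIC) images and stain opened glands with LysoTracker Deep Red at 1:100 for an hour. Neither supporting check identifies lipid by itself.

Final coding. Structures that stain with LipidTox after opening will count as present. Absence will require exposed contents negative with both dyes and no comparable structures by DIC. Incomplete or discordant cases will remain unknown and will not count as losses.

Reporting. Because the frequency of dye exclusion is not established, we will show intact and opened results together, alongside both supporting checks. Absence will denote no detectable neutral lipid structures, without excluding polar or finely dispersed lipid.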